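Two strains can look the same in a Triton X-100 extraction at both 4°C and 37°C, yet differ sharply at 20°C. In the trypanosomatid Lotmaria passim, acylated GFP reporters pellet at 4°C and dissolve at 37°C in both wild-type and LpBBS2 mutant cells. At 20°C, they stay mostly in the pellet in wild type but move to the soluble fraction in the mutant. This holds for both a flagellar reporter and a cell body membrane reporter. With only the usual two temperatures, you would conclude that the mutation has no effect on detergent resistance, and you would be wrong.

The experiment at risk is one that uses this lipid raft assay to compare strains or treatments. The warning sign is a blot on which every sample pellets in the cold and dissolves in the warm. Those endpoints give a yes-or-no answer to whether a protein is in detergent-resistant membranes. They cannot show where between the two temperatures it dissolves, so matching endpoints do not establish that the samples behave alike.

When comparing strains, add a 20°C extraction alongside those at 4°C and 37°C. A workable recipe is to resuspend washed cells at 10⁷/mL in 150 µL of 1% Triton X-100 in PBS, already at the extraction temperature, and hold them there for 10 minutes. Spin at 1,000 × g for 5 minutes and resuspend the pellet in the same volume. Clear the supernatant at 17,000 × g for 10 minutes at the extraction temperature. Blot equal volumes of both fractions and compare the pellet-to-soluble ratios at 20°C across biological replicates. Include cytosolic GFP in each strain as a lysis control, which should stay soluble at all three temperatures.

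Report a shift at 20°C as altered detergent resistance. The likely explanation in this mutant is weaker association with lipid rafts, although its smaller cells could instead simply give the detergent less membrane to dissolve.

The effect is known for this one mutant and these two related reporters, and 20°C is not necessarily the best intermediate temperature. The endpoints have the same blind spot with other organisms, treatments and proteins, so check whether they are hiding anything in yours. Extract control and test cells side by side at all three temperatures, moving the middle one down if the protein has already dissolved in both, or up if it has not begun to dissolve in either. Then fix that temperature and replicate the comparison.

If your samples match at 4°C and 37°C, run the intermediate extraction before you report that detergent resistance is unchanged.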